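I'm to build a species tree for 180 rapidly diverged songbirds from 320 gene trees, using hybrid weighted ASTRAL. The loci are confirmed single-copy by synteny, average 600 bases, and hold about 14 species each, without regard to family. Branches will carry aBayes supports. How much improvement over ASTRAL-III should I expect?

Hidden paralogy is the usual fear, but the synteny checks answer that. What stops me is how little of the whole each input sees. Rankings of methods can change as a data table empties, and I'm borrowing mine from fuller tables.

Fourteen of 180 means 92% missing. I could promise an improvement and deliver more wrong branches. Hybrid weighted ASTRAL leads at 20–60% random absence, yet can trail ASTRAL-III at 80%, for unknown reasons and on thin evidence. Simply switching back won't do either, because ASTRAL-III can itself become unreliable above 90%.

So I'll promise no gain, and choose by the amount and layout of the gaps. Clade-restricted loci would point me to support-weighted ASTRID, but mine are scattered. I'll run Asteroid and unweighted ASTER alongside ASTRAL-III, using the original gene trees from before supports are added. I expect Asteroid to be the best of the three. I'll also add its splits to ASTRAL-III's search, which largely repairs that program's shortfall, and mark any clades still in conflict.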